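A hasty reader, seeing that the protein complex CORVET fails to link artificial vesicles, would call the preparation dead. But vesicles made for its relative HOPS contain too little of the lipid PI3P. With about 10% PI3P, in a suitable lipid background, CORVET works.

Similarly, a hydrogen-using enzyme complex can be missing from a gel stained under a few percent hydrogen, yet appear under the pure gas. Its forms probably differ in how much they need. In each case, a supply sufficient for one performer conceals another.

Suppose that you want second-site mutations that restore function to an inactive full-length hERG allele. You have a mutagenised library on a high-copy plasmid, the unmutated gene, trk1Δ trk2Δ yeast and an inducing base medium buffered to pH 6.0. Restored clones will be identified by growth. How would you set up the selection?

You must pick one supply level, and convention offers a figure suited to efficient uptake proteins.

| Part | Vesicles | Gel | Yeast |
|---|---|---|---|
| Supply | PI3P | Hydrogen | Potassium |
| Customary level | 1–2% | 3–4% | 1 mM or less |
| Easily missed | CORVET | Demanding forms | Restored hERG |

Following convention could lose even fully repaired channels, suggesting that no suppressors exist. But you cannot copy the pure-gas remedy, because at 100 mM KCl every clone grows.

hERG can rescue at about 5–10 mM, yet not at 1 mM. Since findings are mixed across labs, check before committing the library. Compare unmutated hERG, the inactive allele and empty vector across 0–100 mM, including 5, 7.5, 10 and 15, in your actual selection medium. Select just beneath the empty vector's growth threshold, where only the unmutated channel should grow well.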